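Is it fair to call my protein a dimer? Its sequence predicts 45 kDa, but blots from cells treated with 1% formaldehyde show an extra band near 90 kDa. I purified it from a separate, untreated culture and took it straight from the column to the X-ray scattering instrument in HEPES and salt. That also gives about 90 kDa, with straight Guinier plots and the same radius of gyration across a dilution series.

Yes, report a dimer under those solution conditions. Formaldehyde can inflate a scattering mass when purified protein is exposed to it, and at 1% this can take under 10 minutes. Your scattering sample came from an untreated culture and went directly into the instrument, so that explanation is excluded. Only the intact cells met fixative, at a normal dose for cells.

Present the mass estimate, Guinier fits and dilution series as usual. Include the blot as supporting evidence, bearing in mind that its band alone cannot identify the binding partner.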